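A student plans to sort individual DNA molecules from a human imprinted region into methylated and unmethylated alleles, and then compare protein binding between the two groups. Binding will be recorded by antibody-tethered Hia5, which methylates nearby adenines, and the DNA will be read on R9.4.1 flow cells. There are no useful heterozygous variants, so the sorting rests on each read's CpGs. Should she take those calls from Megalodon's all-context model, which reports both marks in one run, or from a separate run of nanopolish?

**1. Which caller should supply the calls for sorting?**

She should use nanopolish. The N6-methyladenine (6mA) added by Hia5 shifts the pore current. On amplified DNA labelled in vitro, this leaves Megalodon's all-context single-read CpG calls not much better than chance, whereas nanopolish loses little despite not modelling 6mA. The damage at her labelling density would need checking, but the risk is that she would missort the very molecules that record binding.

**2. Would good agreement with bisulfite data justify Megalodon?**

It would not. On antibody-labelled human DNA, Megalodon's read-averaged levels do agree well with bisulfite genome-wide, though less well than nanoHiMe's. Averaging can hide single-read errors, and swapping reads between alleles could leave an imprinted region looking half methylated, just as expected.

**3. How should she obtain the two marks?**

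She should score nanopolish log-likelihood ratios ≥ 1.5 as methylated and ≤ −1.5 as unmethylated, leaving the rest uncalled. She should then sort reads on those calls and compare binding using nanoHiMe's 6mA calls in 50-bp windows.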